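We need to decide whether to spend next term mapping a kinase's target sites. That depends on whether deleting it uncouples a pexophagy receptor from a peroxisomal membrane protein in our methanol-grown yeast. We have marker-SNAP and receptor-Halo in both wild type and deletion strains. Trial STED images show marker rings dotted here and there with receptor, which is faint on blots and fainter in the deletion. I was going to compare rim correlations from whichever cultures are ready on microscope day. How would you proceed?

Change the tags and imaging before basing that decision on r. Only some receptors carry dye, and STED samples few molecules and photons per spot, so those dots give a largely random profile.

Observed r ≈ true r × √(q1 × q2), where each q is the fraction of that channel's profile variance that is real. Your deletion could therefore look uncoupled just because it has less receptor.

1. Put Halo on the membrane marker, because it labels more densely than SNAP. Stain with silicon rhodamine and image by STED.
2. Fuse the receptor to GFP and record it confocally, before or interleaved with STED. Check registration. These first two changes matter most.
3. Pilot the deletion in its lowest-expression condition. The preference for GFP rests on observed signal quality, with no measured bias behind it, so confirm that profiles are reproducible. Keep the receptor-Halo strains for verifying location. Use dual STED for correlation only if both profiles prove well labelled and reproducible. Repeat frames expose photon noise but cannot expose missing labels.
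4. Match growth time and organelle size, since a single large peroxisome early in methanol growth can give way to clusters later.
5. Trace each peroxisome in STED, sample both intensities along the contour, and calculate Pearson's r. Report its distribution beside receptor intensity, and compare it with circularly shifted profiles.
6. Compare mean receptor intensity on exposed membrane with that at peroxisome contacts. One coefficient hides redistribution, and unresolved adjacent membranes can inflate it.

Site mapping is justified on these grounds if the deletion lowers r among organelles of comparable size and adequate, comparable receptor brightness. The conclusion will hold only at confocal resolution. Near-zero values from dim peroxisomes, or those smaller than about 250 nm, leave the question open.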